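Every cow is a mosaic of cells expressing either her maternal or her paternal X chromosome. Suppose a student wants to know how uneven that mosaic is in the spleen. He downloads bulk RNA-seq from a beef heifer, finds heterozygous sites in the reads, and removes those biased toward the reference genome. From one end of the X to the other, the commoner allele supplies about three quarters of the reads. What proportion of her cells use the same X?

He cannot yet say. Some archived samples show imbalance throughout the genome, possibly from mixed material, and neither bias filtering nor agreement along the X excludes this. He should apply identical calling, filtering and fitting to this heifer's two autosomes closest to the X in length. For each, he folds the reference fractions, x = max(r, 1 − r), and fits Normal(x; μ, σ) + Normal(x; 1 − μ, σ). If either μ is 0.60 or higher, he rejects the sample. Only when both fall below that empirical limit may he read three quarters as an approximate share of cells.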